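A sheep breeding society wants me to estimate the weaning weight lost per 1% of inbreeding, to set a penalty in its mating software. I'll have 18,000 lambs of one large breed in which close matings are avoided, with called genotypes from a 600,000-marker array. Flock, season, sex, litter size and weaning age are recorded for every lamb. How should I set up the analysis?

Differences in husbandry are the obvious worry, but the records let me compare lambs within flock and season.

Less obviously, I'll be measuring small true differences with an imperfect ruler. When a predictor's error rivals its real range, the response gets spread over an exaggerated scale, and each unit seems to do less than it does.

This can happen in outbred humans with the frequency-based score F_UNI, probably because common SNPs are often homozygous by chance while the harmful recessives are mostly rare. My lambs also vary little in inbreeding, so that score might set too lenient a penalty. For sheep this is only a suspicion. Even the human findings differ among labs, and drift or popular sires can make harmful alleles common, which could favour F_UNI.

I'll start with F_ROH, the share of the autosomes in long homozygous runs, since those make rare alleles homozygous whether typed or not. The human settings are a 1.5 Mb minimum and at least 50 SNPs, on unimputed, unpruned calls. I must revalidate them, for instance on simulated sheep genotypes with known segments of shared descent, and divide by the sheep autosomal length.

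Then I'll get F_UNI from `--ibc` and fit the two separately and jointly. If my suspicion holds, its slope should be near var(F_ROH)/var(F_UNI) of the F_ROH slope, and F_ROH should dominate the joint model. In that case the society gets the F_ROH slope multiplied by 0.01.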